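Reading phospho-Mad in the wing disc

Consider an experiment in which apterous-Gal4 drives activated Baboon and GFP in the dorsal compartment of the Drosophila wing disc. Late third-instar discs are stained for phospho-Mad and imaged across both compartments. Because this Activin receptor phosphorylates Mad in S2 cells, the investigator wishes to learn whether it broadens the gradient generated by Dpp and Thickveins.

Predict the transgene's effect on Thickveins signaling separately from its own phosphorylation of Mad, and include a cross that supplies extra Punt. Both receptors depend on this type II partner, and abundant Baboon probably diverts it from BMP complexes. Meanwhile, dSmad2, Baboon's preferred substrate, prevents it from making much phospho-Mad itself. The dorsal gradient can therefore fade or vanish. Unstimulated S2 cells give no warning, since they begin with almost no signal.

Use the ventral compartment as the staining control and Thickveins RNAi as the standard for loss. Examine the central peaks for suppression and the lateral pouch for gain. Then compare Baboon alone, Punt alone and both together. Signal that returns in the combination, even far beyond its usual bounds, is consistent with titration.

Test substrate competition independently by depleting dSmad2 with and without activated Baboon. Any resulting signal that survives additional Thickveins knockdown points to direct phosphorylation.

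Support for suppression is sparse and qualitative, so confirm it with another driver. Titration remains an inference, because Punt might also stimulate Baboon.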